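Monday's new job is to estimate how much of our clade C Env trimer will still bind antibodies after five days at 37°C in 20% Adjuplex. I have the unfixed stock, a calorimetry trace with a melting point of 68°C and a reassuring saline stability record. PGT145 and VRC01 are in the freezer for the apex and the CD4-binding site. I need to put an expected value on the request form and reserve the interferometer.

Carbomer-lecithin can leave even thermostable, unfixed Env with no detectable antibody binding after three warm days, whereas saponin spares about half for a week. Adjuplex is carbomer-lecithin, so I will write "probably background" for both antibodies. Merely discounting the saline figure would mislead me, and VRC01 should fade along with PGT145. I will book 0, 2, 6, 12, 24, 48 and 72 hours as well as day five, expressing each signal as a percentage of its own untreated start. Few trimers have been examined, so these readings must check my forecast.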